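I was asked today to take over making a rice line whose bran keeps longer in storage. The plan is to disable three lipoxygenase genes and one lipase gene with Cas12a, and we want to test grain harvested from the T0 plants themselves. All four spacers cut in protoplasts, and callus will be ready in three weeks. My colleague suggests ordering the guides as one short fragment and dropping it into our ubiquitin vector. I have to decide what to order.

In regenerated rice, the same spacers can give very different knockout rates depending on how they are expressed. Cas12a's own processing will not guarantee that the short fragment performs. Even with its own ubiquitin promoter and a ribozyme at each end, I would expect only a minority of plants to lose all eight alleles.

I will therefore order four hammerhead-crRNA-HDV units and chain them by Golden Gate assembly in a dedicated ubiquitin cassette, with Cas12a under another strong Pol II promoter. I must not economize by attaching those units to the nuclease transcript, because near-complete editing takes both the separate cassette and the ribozymes around each guide.

Reports from other labs are mixed, and the support comes from few guide sets at 32 °C. To check it here, I will also build my colleague's version and raise at least 30 lines of each. Amplicon sequencing will sort sites into wild type, monoallelic, biallelic and chimeric. The fraction f biallelic at all four then sets later batches at ln(0.05)/ln(1-f) lines or more, for a 95% chance of one usable plant.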